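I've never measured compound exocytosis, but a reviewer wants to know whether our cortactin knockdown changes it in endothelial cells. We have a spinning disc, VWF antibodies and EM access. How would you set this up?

I'd use live imaging to count granules fusing into an already opened granule, then confirm the connections by EM. Keep VWF antibodies out of the medium during stimulation. They can trap VWF at the pore and promote the very structures you're scoring, especially if the knockdown weakens actin-driven expulsion. Adding antibody to both groups doesn't cancel this, even if the controls look normal.

Compare control siRNA with two independent cortactin siRNAs, confirming knockdown by blot. Express VWF-GFP, ideally with a red P-selectin membrane marker, and image confluent cells on glass at 37 °C, 24 to 48 hours after transfection. Take a shallow stack every one to two seconds, recording one minute of baseline and ten minutes after adding 100 µM histamine or 100 ng/ml PMA, whichever your paper used. Fusion appears as brightening and rounding of the rod. If you only have VWF-GFP, add a small far-red dextran to the medium to reveal opened granules.

Define a sequential compound event beforehand as a second granule emptying into a persisting post-fusion structure. Score blind and report these as a fraction of all fusion events, aiming for 10 to 15 cells per condition in each of three independent experiments, with statistics on experiment means. Also measure granule density, because crowded granules have more chances to merge, and emptying time, although slow emptying alone need not increase merging.

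For EM, fix unstimulated and stimulated monolayers in glutaraldehyde, at the peak seen in your movies, and section parallel to the substrate. Count profiles with clear membrane continuity between granules, checking a subset by serial sections or tomography. This also catches granules that merged before reaching the surface or have already lost their GFP, so expect higher estimates than from live imaging. Ruthenium red in the fixatives helps show which are open to the outside, as does anti-VWF with 10 nm gold applied after fixation without permeabilisation.

If transfection is poor, make EM your main measurement, supported by surface VWF staining after fixation, although large patches alone don't prove compound fusion. Should you find a difference, rescue it with siRNA-resistant cortactin. An increase could be secondary to slower clathrin-mediated membrane retrieval, so check transferrin uptake and look for coated buds accumulating on fused granules before proposing a direct role in fusion.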